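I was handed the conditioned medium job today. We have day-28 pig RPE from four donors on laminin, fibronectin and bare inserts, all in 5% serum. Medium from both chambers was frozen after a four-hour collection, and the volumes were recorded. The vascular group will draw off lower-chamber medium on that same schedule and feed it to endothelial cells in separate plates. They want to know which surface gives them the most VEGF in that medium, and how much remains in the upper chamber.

Most people would start with a VEGF ELISA on both chambers, so I should think through whether that is enough.

Coatings and a four-hour window would worry me if I were ranking cell polarity. Under those conditions, properly polarized RPE can give an even or apically biased split, which flatters bare inserts. Trapping by the coating is one possible reason, although it is untested. For that job I would quantify basolateral against apical bestrophin-1 staining.

But the vascular group will use only the liquid, harvested exactly as these samples were. VEGF is not standing in for anything else here. If some stays on a membrane, their cells will never receive it, and the assay is right to leave it out. The ELISA answers their question, so I will go ahead.

1. I will thaw the samples on ice and confirm that the kit recognizes porcine VEGF.
2. I will run duplicates alongside standards and unused medium containing the same serum, keeping each donor's samples on one plate.
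3. I will subtract the medium background, correct for dilution and repeat anything outside the standard range.
4. I will multiply each concentration by its chamber volume to get the amount per insert, then divide the basal amount by the apical amount to describe the split.
5. I will average replicate inserts within each donor and rank the surfaces by mean basal amount across donors. I will list concentrations too, since those set the dose.
6. If the differences are within donor variation, I will call a tie and suggest the surface that gives usable cultures most reliably.

I will label the table as VEGF recovered in medium after four hours. If the group changes its harvest time, I will measure again at the new interval. Nothing in this request calls for cutting sections.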